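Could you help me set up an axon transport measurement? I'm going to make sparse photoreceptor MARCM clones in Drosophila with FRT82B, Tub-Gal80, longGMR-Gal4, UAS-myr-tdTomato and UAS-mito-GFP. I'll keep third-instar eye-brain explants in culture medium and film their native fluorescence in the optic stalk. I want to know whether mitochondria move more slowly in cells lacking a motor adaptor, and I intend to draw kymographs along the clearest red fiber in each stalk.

Choose each fiber by where it comes from. Bolwig's nerve, the larval optic nerve, also runs through the stalk, and it can be labeled despite Gal80 in antibody-stained MARCM preparations. Whether it shows live with your stocks is not established, so take the precaution, or you could record nonclonal transport as mutant.

Before filming, collect a stack spanning the disc, stalk and lobe. Exclude any bundle that crosses the disc from the mouth-hook side and enters the brain without having cell bodies in the disc. Draw kymographs only along axons that you can follow back to red cell bodies in the disc.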